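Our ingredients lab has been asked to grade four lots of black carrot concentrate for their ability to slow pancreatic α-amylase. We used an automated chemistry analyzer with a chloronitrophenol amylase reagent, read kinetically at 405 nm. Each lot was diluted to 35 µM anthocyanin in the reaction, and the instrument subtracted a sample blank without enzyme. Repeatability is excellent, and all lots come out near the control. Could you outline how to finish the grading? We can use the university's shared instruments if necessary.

Confirm those null results without light before grading. Black carrot preparations can add enough apparent chloronitrophenol release to cover up real inhibition. Your sample blank does not remove this bias, and further purification may not either. Single-injection isothermal titration calorimetry avoids it by measuring reaction heat.

1. Verify each lot's anthocyanin concentration, and hold the dilutions at assay pH for one hour.
2. Fill the calorimeter cell with about 1 mM substrate, either alone or with 100 µM anthocyanin, and let it settle at 37 °C. Use the same enzyme, substrate and pH as on the analyzer.
3. Add enzyme in one injection, to about 5 nM. Collect baseline-corrected power, P(t), until it returns to baseline. If inhibited reactions do not finish, adjust the enzyme amount for all runs.
4. Integrate the trace to get the heat accumulated so far, Q(t), and the overall heat, Qtot. Confirm that Qtot is close to the control's.
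5. Taking S0 as the initial substrate concentration, compute v = S0 × P(t)/Qtot and S = S0 × (1 − Q(t)/Qtot). Plot v against S. An inhibitory lot starts at lower power and takes longer to finish.
6. Run commercial cyanidin-3-glucoside at the same concentration as a benchmark.
7. Repeat at 35 µM. This is the deciding step, because inhibition at 100 µM could merely reflect the larger dose. If only the calorimeter detects inhibition at 35 µM, grade the lots by calorimetry.

You can also run chloronitrophenol standards on the analyzer with and without each lot, at matched pH. If the slopes differ, convert each rate with its own slope, but treat this correction as unvalidated.

Outcomes differ among labs, so rely on step 7 to show whether your lots are affected. Some may simply be weak. Report relative potency, and leave inhibition constants and mechanism for a fuller concentration series.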